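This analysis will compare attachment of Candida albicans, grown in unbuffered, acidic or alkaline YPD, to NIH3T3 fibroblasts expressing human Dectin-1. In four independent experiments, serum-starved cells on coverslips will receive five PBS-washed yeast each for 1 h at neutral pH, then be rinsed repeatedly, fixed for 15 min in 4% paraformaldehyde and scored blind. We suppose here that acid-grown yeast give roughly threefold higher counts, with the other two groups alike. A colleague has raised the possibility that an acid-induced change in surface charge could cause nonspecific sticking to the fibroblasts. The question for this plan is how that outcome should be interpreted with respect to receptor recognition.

This assay works well for particles such as zymosan because they are discrete, keep their surface through washing, and bind fibroblasts much better when Dectin-1 is present. Washed yeast largely fit those assumptions. Their wall architecture should persist well enough over an hour, and fixation comes after binding. Clumps or filaments could distort counts, but a threefold distortion would be obvious during scoring.

Your colleague's charge mechanism is less likely. Simple protonation reverses as soon as the yeast enter PBS, and all groups bind at the same neutral pH. A lasting change in phosphomannan or adhesins is possible, since Candida does stick to host cells, but it would have to supply twice the entire baseline attachment despite physiological salt and repeated rinsing. Greater exposure of β-glucan, a known response to acidic growth, explains the result more directly.

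I would read the outcome as acid growth increasing attachment, most likely through greater Dectin-1 recognition of unmasked β-glucan, with no detectable effect of alkaline growth. To state receptor dependence as demonstrated, add parental NIH3T3 cells or a laminarin block. I expect either to remove most of the excess binding.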